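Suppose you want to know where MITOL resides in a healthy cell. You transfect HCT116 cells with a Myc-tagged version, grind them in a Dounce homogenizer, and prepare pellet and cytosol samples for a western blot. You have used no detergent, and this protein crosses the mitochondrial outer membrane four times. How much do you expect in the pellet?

Ninety percent or more sounds safe, but it isn't. A sizable portion can detach during preparation and masquerade as cytosolic protein. The enzyme p97 may still be pulling it out. So you include its inhibitor, NMS-873, at a starting concentration of 10 µM when you lyse, never beforehand. Stay cold, discard nuclei, and spin at 3,000 and then 100,000 × g, blotting both pellets and the remaining liquid. That combination gives usable fractions, though we don't know how much credit the inhibitor deserves. Check against vehicle, and look at intact cells.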